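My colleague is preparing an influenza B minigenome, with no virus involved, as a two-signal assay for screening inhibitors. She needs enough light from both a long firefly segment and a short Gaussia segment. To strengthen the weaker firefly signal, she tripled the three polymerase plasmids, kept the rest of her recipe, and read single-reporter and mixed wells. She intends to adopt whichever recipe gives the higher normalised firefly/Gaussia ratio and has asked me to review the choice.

The tripled polymerase has no extra NP to accompany it. Such a recipe can win on the normalised ratio while giving less light, especially from the long segment, because falling single-reporter firefly inflates that ratio. Her screen needs counts, so she should divide raw mixed-well firefly by its original-recipe value and require a reproducible increase. She should also try tripling NP together with polymerase, with total DNA matched, as the likelier route to rescue. The supporting evidence comes from one system, so a replicated pilot must settle whether hers behaves similarly.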